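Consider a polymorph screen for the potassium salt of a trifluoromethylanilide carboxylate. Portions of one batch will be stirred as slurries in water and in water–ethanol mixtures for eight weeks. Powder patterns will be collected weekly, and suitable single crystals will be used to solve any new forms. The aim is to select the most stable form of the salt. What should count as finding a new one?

Polymorphs share a molecule, whereas a powder pattern changes with either packing or composition. A new pattern alone therefore proves too little. A trifluoromethylphenyl urea carboxylate exchanges its aryl CF₃ for COOH over weeks in aqueous ethanol, and an anilide could plausibly do likewise.

Single-crystal data come from electron density. Fluorine has nine electrons and oxygen eight, so partly occupied fluorines can imitate oxygens. A disorder model thus cannot settle identity.

Mass can. The exchange removes three fluorines and adds two oxygens and a hydrogen:

Δm = 2(15.9949) + 1.0078 − 3(18.9984) ≈ −23.998 Da.

It follows that each new form needs high-resolution negative electrospray spectra of washed solid, liquor and starting batch. Crystallisation is selective, so the solid's spectrum must guide its model.

Geometry supplies the cross-check. With terminal atoms omitted, a planar carboxyl leaves two peaks about 123° apart, while CF₃ leaves three about 106° apart, or a ring. Try carboxyl first wherever the crystal gives the lighter ion, and admit only solids of unchanged molecular identity to the stability ranking.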